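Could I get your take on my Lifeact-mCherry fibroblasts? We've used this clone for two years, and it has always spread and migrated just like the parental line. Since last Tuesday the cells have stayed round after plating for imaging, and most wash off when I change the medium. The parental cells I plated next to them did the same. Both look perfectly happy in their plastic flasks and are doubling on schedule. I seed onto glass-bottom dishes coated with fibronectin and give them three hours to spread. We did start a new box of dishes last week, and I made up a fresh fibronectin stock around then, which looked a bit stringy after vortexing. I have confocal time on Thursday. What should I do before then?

It's most likely the fibronectin. Vortexing makes it aggregate into strings, leaving little to coat the glass. Your clone looks fine, since the parentals fail too and both grow normally on plastic.

Use a fresh vial. If it's powder, let it dissolve undisturbed for 30 minutes at 37 °C, and never vortex it. Coat at 10 µg/ml in PBS for an hour at 37 °C, then rinse and seed without letting it dry.

Before Thursday, test both stocks on the new dishes and on an old or borrowed one, checking spreading at three hours. If only the new dishes fail with fresh fibronectin, switch lots or plasma clean them.

As a backup, seed a few dishes on Wednesday in full serum, which usually gets fibroblasts spread on glass overnight.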